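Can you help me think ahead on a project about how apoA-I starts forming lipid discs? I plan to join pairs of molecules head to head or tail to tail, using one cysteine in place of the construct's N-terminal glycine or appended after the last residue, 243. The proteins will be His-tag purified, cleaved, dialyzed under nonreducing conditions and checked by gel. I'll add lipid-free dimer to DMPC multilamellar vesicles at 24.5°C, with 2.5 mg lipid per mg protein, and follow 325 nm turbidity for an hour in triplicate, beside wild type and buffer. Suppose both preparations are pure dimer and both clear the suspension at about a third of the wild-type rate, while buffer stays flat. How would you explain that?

Clearance requires apoA-I to bind packing defects in DMPC near its phase transition, open its helix bundle and rearrange around a patch of bilayer. The hydrophobic C-terminus leads binding, while the N-terminal bundle must open, so a tether at either end could slow the process.

Equal protein mass does give half as many dimer molecules, but each carries two chains. Every reaction therefore has the same amount of lipid-binding helix, at roughly 100 DMPC per chain, so the dimers are not short of solubilising capacity. Flat buffer traces exclude settling, and pure preparations mean that the activity belongs to the dimers.

Similar rates do not prove that both links hinder the same step, since turbidity combines binding, insertion and fragmentation. Reducing the dimers with DTT, beside DTT-treated wild type, should restore the rate if the link is responsible.

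The likeliest explanation is that tethering either end restricts the rearrangements that start disc formation. Free termini make the process faster, but neither link prevents it.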